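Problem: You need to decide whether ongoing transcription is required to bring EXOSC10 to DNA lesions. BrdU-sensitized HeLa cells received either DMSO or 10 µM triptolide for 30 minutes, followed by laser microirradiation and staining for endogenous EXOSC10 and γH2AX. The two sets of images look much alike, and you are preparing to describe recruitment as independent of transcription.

The usual comparison is inhibitor against vehicle alone, but that control barely shows recruitment to begin with. Nucleoli hold most of the EXOSC10 and overwhelm its stripes, leaving little visible signal for an inhibitor to remove.

To fix this, give both groups 40 nM actinomycin D for the hour preceding irradiation. At this level it preferentially blocks RNA polymerase I, freeing EXOSC10 into the nucleoplasm. Add 10 µM triptolide or matching DMSO for the last 30 minutes. Irradiate, fix 30 minutes later, and determine what percentage of γH2AX stripes contain EXOSC10. Use 20–30 cells per preparation and three experiments. Expect prominent control stripes and impaired recruitment with triptolide.

If the controls remain faint, check the dilution. Actinomycin D at 8 µM also inhibits polymerase II and suppresses recruitment, so it belongs only in a deliberate inhibition group. Examine unirradiated cells as well, both for equal nucleolar release between groups and for drug-induced γH2AX.

Leave the pretreatment out of any follow-up on RPA, RAD51 or repair efficiency.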